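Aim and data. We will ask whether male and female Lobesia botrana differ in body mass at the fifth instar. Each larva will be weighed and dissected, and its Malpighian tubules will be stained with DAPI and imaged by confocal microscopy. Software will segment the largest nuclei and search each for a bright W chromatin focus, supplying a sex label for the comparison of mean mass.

Analysis. Labelling every focus-free larva male could put females into the male mean. The W body, clear in third instars, is tiny or sometimes undetectable in large fifth-instar nuclei, possibly because transcription keeps W copies apart. We will therefore first identify about 20 larvae of each sex by their gonads and run the software blind on about 30 nuclei each. Automated labels will be accepted only if the sexes separate cleanly. Gonads will be recorded at every dissection and, failing clean separation, will define the groups for the mass comparison.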